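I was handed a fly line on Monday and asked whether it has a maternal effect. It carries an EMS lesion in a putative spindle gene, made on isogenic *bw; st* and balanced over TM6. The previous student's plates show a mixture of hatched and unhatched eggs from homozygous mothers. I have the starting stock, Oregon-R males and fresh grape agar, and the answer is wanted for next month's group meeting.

A quick comparison with the parent could wrongly say "no effect," since *bw; st* itself may lose about half its eggs, apparently in cycle 1. Evidence for that is thin, so I'll check ours. TM6 sisters alone could overstate the effect by masking background recessives.

I'll cross all three to Oregon-R, stage DAPI-stained embryos at about 50 and 90 minutes, and compare cycles with and without the parental type of arrest, removed from every genotype. I need the controls to converge and the mutant to differ from both. If it also acts in cycle 1, I'll need outcrossing or rescue.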